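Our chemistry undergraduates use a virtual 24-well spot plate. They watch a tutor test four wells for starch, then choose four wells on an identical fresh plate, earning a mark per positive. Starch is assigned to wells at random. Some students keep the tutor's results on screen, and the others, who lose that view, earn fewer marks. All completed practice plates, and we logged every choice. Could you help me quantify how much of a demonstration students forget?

Begin by identifying students who rerun the tutor's four wells, negatives included. Removing a display can encourage this despite practice, and a class average makes their accurate recall of wells look like forgetting. Evidence for teaching software is thin, so check your own logs.

1. Confirm that both groups saw comparable demonstrations, from zero to four positives.
2. Tally each student's omitted positives, M, and retested negatives, F.
3. Count exact reruns, except after all-positive demonstrations, and complete avoidance, except after all-negative ones. Classify students who do either on at least half their eligible plates, try neighbouring cutoffs, and compare the groups.
4. Allow for coincidence. Recalling only h positives and guessing produces a rerun with probability 1/C(24−h, 4−h), where C counts combinations. For one positive, this is 1/1,771.
5. Inspect all-positive demonstrations, where copiers are flawless but students who forget positives still slip.
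6. Compute marks lost as (1−p)M + pF, where p is the positive rate among untested wells.

Present the gap with and without habitual copiers, as a description only, since the display affects who copies. If it largely closes, ask those students what they intended, and test their recall of wells and results separately.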